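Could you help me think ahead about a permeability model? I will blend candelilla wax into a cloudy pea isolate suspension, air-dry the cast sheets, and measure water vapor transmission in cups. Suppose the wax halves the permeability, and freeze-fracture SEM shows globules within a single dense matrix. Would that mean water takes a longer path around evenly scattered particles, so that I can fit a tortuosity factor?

Pea protein films with candelilla wax can look unlayered by fracture SEM yet show three layers in stained sections. Some wax probably gathers at the air side, so your drop could partly reflect a surface barrier.

Recast with Sudan Red III in the wax, alongside a lipid-free control. Examine sections by differential interference contrast at 200×, check band color in bright field, and image both faces by SEM. Fit tortuosity only if the stain is even and neither face looks coated. If an edge is redder, allow for a surface layer in your model.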